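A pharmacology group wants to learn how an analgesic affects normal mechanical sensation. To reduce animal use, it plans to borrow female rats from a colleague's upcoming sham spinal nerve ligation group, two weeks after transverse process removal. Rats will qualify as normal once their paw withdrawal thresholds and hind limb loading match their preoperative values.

Reactions grow with force, and threshold marks only where withdrawal begins. Surgery can amplify stronger reactions, so qualifying rats may remain hyperalgesic on the operated side. Capturing that requires an area. Grade responses from 0 (none) through 2 (withdrawal) to 4 (licking or biting), and integrate max(mean grade − 1.2, 0) from preoperative threshold to 100 g. Individuals differ, so subtract preoperative area. Retesting also shifts scores, so compare that change with naive rats' change, requiring the confidence interval to exclude a meaningful excess. Findings vary between labs and may differ in females, so check before dosing.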